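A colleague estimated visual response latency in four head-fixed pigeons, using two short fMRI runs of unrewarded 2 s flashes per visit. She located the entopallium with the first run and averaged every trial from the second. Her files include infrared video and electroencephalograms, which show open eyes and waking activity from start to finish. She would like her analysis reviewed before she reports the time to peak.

The thing to establish with passive viewing is the state of the animal. Well-habituated pigeons often fall asleep during long dark intervals, so an average can include flashes they hardly saw. Where that happens, the remedy is approved overnight water restriction and a sip with each flash, with jaw movements recorded to confirm drinking.

Her video and electrical recordings settle the matter, because the birds were awake with their eyes open on every trial. Water would bring no needed gain in wakefulness, and it would turn a visual measurement into one of light and reward together. Keeping all the trials was correct. Choosing the region from a separate run also protected the estimate from selection bias.

She should finish in the normal way. Each detrended trial is expressed relative to the 2 s before onset, and each bird's mean is fitted with a double-gamma function convolved with the flash duration. She can then read the time to peak from the fitted curves and report its mean and spread across birds. No new scans are needed.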